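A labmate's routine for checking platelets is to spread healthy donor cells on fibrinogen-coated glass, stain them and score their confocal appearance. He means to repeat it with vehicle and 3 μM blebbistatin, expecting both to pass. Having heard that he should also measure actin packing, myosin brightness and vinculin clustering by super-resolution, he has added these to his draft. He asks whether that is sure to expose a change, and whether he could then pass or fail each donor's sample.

The addition works for comparing groups, but it has not been tested for passing or failing individual samples.

His old routine would miss the effect. At 3 μM, blebbistatin leaves these platelets looking normal, with nearly unchanged adhesion length. It nevertheless lowers actin intensity per bundle width, dims myosin IIA clusters and enlarges vinculin nanoclusters, with fewer localizations in each. Super-resolution detects these differences. Reduced recruitment could contribute to the weaker signals, but they indicate a change in either case.

He should split each donor's platelets between vehicle and drug and stain everything together, since labelling affects all three readouts. On τSTED images with 20 nm pixels, he should draw profiles across bundles, divide cumulative actin intensity by width and take the median intensity of thresholded myosin clusters. On STORM data, he should run DBSCAN within adhesions, starting at a 17 nm radius and 15 points, to obtain vinculin cluster area and localization density.

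I recommend going ahead, with the donor pass-or-fail column replaced by a treated-versus-vehicle comparison of the three readouts.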